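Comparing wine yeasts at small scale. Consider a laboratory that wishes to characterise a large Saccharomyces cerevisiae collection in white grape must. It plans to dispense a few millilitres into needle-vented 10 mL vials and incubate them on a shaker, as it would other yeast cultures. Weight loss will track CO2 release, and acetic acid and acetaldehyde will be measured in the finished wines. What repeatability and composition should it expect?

Begin with 5 mL per vial, unshaken at 24 °C and vented through a 26G needle, when repeatability is the priority. Fermentation is slower, but replicates agree more closely than on a shaker.

The outcome of shaking depends on the fill. At 5 mL, scatter increases and acetic acid usually falls, the fall probably reflecting mild aeration. At 3 mL, scatter is greater still, and acetic acid and acetaldehyde far exceed their usual wine ranges of about 0.2–0.6 g/L and 20–80 mg/L. Both shaken fills yield mean CO2 curves like those of agitated bioreactors, so these curves cannot certify a format.

Because outcomes differ between laboratories, precede the screen with one or two strains in six replicates per condition. Include static 5 mL, 5 mL at 175 rpm and any smaller fill under consideration. Tabulate means, standard deviations and coefficients of variation for kinetics and both products, and exclude fills with concentrations far above wine. Shaking may stay if its replicates are at least as tight. Where both measures of scatter are clearly lower without it, adopt static 5 mL.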